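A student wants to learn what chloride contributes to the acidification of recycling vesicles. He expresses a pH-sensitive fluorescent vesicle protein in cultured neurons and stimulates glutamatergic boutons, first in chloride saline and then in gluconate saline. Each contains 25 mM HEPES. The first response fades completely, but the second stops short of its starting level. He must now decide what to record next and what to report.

Question 1. Why does using the same HEPES concentration fail to rule out a buffer effect?

Vesicles take in bath fluid when they reform. With normal chloride, they reach resting pH despite its buffer. In low chloride, proton delivery appears to be capped, so the same buffer load can hold them at a higher pH.

Question 2. Which recordings should come next?

He needs chloride, gluconate and methanesulfonate, a non-buffering substitute, at 5 and 25 mM HEPES apiece. For each, he should normalise to the end of stimulation and fit an exponential with a free plateau. To obtain the acidification rate, he should apply pH 5.25 MES saline straight after stimulation and fit the fading of the unquenched signal.

Question 3. What should he report if either lower HEPES or methanesulfonate abolishes the plateau, yet acidification is always slower in low chloride?

He should report that chloride makes acidification faster, while the incomplete recovery depends on buffering. This is the expected outcome, but it has had little testing, so he must verify it in his preparation.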